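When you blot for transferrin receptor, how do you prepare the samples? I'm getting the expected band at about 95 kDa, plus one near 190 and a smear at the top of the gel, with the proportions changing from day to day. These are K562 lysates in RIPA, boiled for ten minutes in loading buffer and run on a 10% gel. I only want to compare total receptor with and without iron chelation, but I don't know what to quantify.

I'd stop boiling and use fresh reducing agent. The 190 kDa band is almost certainly the disulfide-linked dimer, and the smear is probably heat-aggregated receptor.

- Clear the lysate at 16,000 g for 10 minutes, sonicating first if it's viscous.
- Add loading buffer to a final 2% SDS and 100 mM fresh DTT, heat at 70°C for 10 minutes, and load 10 µg.
- Compare one lysate boiled, at 70°C, and at 37°C for 30 minutes. If the dimer persists throughout, try 50 mM neutral TCEP.

Once it collapses, quantify the 95 kDa band against total protein. Run a dilution series too, since K562 cells are rich in receptor and saturation could hide the rise with chelation. I'd rerun old lysates rather than sum bands that transfer unequally.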